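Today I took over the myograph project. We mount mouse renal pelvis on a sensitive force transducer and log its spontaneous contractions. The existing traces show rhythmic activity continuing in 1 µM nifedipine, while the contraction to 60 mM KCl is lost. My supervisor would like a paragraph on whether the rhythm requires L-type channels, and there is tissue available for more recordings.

The drug was validated in depolarised tissue, and depolarisation makes dihydropyridines block more strongly. I therefore know that the nifedipine is active, but not that it blocked every L-type channel during spontaneous beating. Cav1.3, being less sensitive, could still be working.

Measuring force leaves me with the same pharmacology that complicates imaging here: micromolar isradipine can wipe out visible Ca²⁺ waves while nicardipine leaves them running. Nor can I just adopt isradipine as the better blocker, since it inhibits T-type channels as well.

I will run nifedipine, nicardipine and isradipine in separate baths, with TTA-A2 as a selective T-type comparison and a solvent bath on the same clock. My concentrations will be 1, 10 and 100 nM, then 1 and 10 µM. After ten minutes at each, I will measure contraction rate and amplitude for five.

Agreement among the dihydropyridines on submicromolar suppression would favour an L-type requirement. With a split verdict, I will describe each drug's effect and offer Cav1.3 and T-type involvement as untested explanations. For now, my paragraph can only say that contractions persist in nifedipine.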